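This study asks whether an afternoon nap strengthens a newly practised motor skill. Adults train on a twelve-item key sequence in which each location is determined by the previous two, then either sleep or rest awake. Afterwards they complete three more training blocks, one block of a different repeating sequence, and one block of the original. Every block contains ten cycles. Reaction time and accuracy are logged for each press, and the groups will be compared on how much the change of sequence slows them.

The primary outcome will be the cost at the start of transfer. People begin adapting to a repeating sequence within two or three cycles, which lowers the transfer average. They take similarly long to readjust, which can raise a baseline that includes the return block. Both effects shrink the whole-block contrast. If nappers adapt faster, that contrast could hide a real benefit of sleep.

1. We will calculate each participant's median correct reaction time (RT) per cycle and plot both groups across the last training, transfer and return blocks.
2. The early window is fixed as trials 3 to 26, because the first two targets cannot be predicted. The late window is the final 24 trials.
3. Initial cost will be median early transfer RT minus median RT in the final two training cycles. If training blocks show rest or warm-up effects, trials 3 to 26 of the last training block will supply the baseline instead.
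4. Adaptation will be early minus late median transfer RT, less the same difference in the last training block to allow for ordinary drift.
5. Recovery will be scored separately as early minus late median return RT. Any drift correction using the return block will omit its first three cycles.
6. We will also report whole-block cost. With comparable baselines, its shortfall from initial cost estimates the dilution. If both transfer curves are flat, we will prefer this more precise score.
7. The nap effect will be the group difference in initial cost, with a confidence interval. Adaptation and recovery will be secondary outcomes. We will check split-half reliability before examining individual differences.

These windows rest on limited gaze evidence and are not validated for RT, so the plots will show how well they fit. Initial cost can include general slowing after a change, and adaptation may reflect dropping old predictions. Neither will be interpreted as pure sequence learning.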